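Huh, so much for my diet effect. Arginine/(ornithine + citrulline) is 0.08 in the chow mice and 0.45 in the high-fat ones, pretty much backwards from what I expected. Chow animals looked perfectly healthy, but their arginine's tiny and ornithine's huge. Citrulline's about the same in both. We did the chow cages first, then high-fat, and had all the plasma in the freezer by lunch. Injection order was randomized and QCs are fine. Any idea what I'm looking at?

My best bet is that arginase kept working in the chow tubes while you did the high-fat cages. It converts arginine to ornithine without touching citrulline, which is exactly your pattern. In mouse blood, a couple of hours can be enough to lose most of the arginine, even on ice after a clean draw. Randomized injections and good QCs can't catch something that happened before freezing.

There are three explanations I'd consider, in this order:

- The chow samples waited longer, especially if everything was spun together at the end. Plot the ratio against collection order within each group. The earliest samples should tend to be lowest, although tubes are affected unevenly and the trend can flatten once arginine is nearly gone.
- The first bleeds were rougher or more hemolyzed. Look for pink plasma or compare absorbance at 414 nm, remembering that lipemia inflates the reading. Clear plasma doesn't rule out conversion. Cardiac puncture that nicks the liver can also release arginase.
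- Diet or time since feeding contributed, but I wouldn't expect either to nearly wipe out arginine in healthy chow mice.

The quickest check is to add arginine and ornithine for each mouse. Similar sums across groups, with very different splits, point to conversion. How fast and how often this happens is uncertain, so to confirm it, divide fresh blood from a few chow mice, spin one portion immediately, and hold the others for one and three hours under your original conditions. If nothing changes and promptly processed chow plasma is still low, look at the bleeding technique and then the diet.

For the repeat, alternate diet groups, match fasting times, and collect into chilled EDTA tubes. Keep the centrifuge beside you and spin each tube immediately at about 2,000 g for 10 minutes at 4 °C, then put the plasma straight on dry ice and store at −80 °C. Stagger the mice or get a second person to spin. If delays are unavoidable, add an arginase inhibitor such as nor-NOHA, and first test your longest hold against immediate spinning in both groups. Thaw on ice and deproteinize promptly, since separated plasma can retain activity.

I wouldn't trust the ratio in either group from this run, as the high-fat tubes may have waited too, and no fixed correction will rescue it. Citrulline and the arginine plus ornithine sum are still worth an exploratory look, and your diet hypothesis remains open.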